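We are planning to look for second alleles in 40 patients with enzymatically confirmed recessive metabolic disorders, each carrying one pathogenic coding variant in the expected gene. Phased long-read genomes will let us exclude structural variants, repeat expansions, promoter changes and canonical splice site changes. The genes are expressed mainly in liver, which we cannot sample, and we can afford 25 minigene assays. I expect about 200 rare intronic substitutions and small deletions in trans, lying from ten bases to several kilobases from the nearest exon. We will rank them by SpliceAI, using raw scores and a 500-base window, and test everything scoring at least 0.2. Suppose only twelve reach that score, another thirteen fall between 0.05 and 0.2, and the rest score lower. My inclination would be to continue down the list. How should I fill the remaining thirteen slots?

Twelve hits can explain at most twelve patients, leaving at least 28 without a strong candidate. Their enzyme results make misdiagnosis unlikely, and your genomes will have removed the main alternative kinds of allele. With about five candidates per patient, many of your low scorers are therefore probably causal. Your settings are unlikely to be hiding them, since raw scores avoid masking and 500 bases covers both ends of most pseudoexons.

Does a score of 0.1 rather than 0.02 tell you which ones those are? It carries some information, but continuing down the list works best if missed alleles are simply fainter examples of what SpliceAI recognizes. The model is strongest on creation or destruction of splice sites, and less dependable for branchpoints and regulatory elements. A damaging variant of those kinds can score near zero.

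Your candidates include places where that matters. Branchpoints usually lie about 18 to 40 bases upstream of an acceptor, and excluding canonical splice sites leaves them unexamined. A small deletion can remove one, weaken the polypyrimidine tract, or bring the donor too close to the branchpoint in an already short intron. Following the ranking could spend thirteen assays on harmless, weak cryptic sites while these variants go untested, and you might then wrongly decide that splicing explains few of your patients. Such defects also suit minigenes, because they involve core machinery shared by liver and your host cells.

I would test the twelve, then choose the other thirteen by position and mechanism from the whole remaining pool, taking at most one per patient without a strong hit. Start with predicted branchpoint disruptions and deletions that compromise spacing, followed by tract changes and new AG dinucleotides between branchpoint and acceptor, however low they score. Use SpliceAI to break ties and fill any slots left over. I cannot promise a higher yield without seeing the variants, but I am fairly confident that 0.05 should not be a floor.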